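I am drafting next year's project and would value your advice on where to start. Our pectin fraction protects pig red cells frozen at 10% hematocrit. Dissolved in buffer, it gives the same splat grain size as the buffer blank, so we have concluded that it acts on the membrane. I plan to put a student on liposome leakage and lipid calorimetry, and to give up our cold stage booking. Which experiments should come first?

Keep the booking for one more experiment. Your membrane project assumes that pectin leaves ice growth alone, but you measured it without cells, and an additive can become inhibitory in their presence.

Have the student prepare buffer, pectin, washed cells, and pectin with washed cells. Use the protective dose and matched hematocrits, including 10% and values on either side. Splat each, anneal for 20 minutes at −8 °C, and average the ten largest grains per field to obtain G, with three or more independent replicates.

Then compare G(pectin + cells)/G(cells) with G(pectin)/G(buffer). Dividing by cells alone accounts for any obstruction by the cells themselves.

If the first ratio falls clearly below one and below the second, confirm it in a sucrose sandwich assay and keep ice growth in the project. It may contribute to protection alongside membrane effects. If neither pair shows inhibition at your working conditions, the membrane work is much better justified. Support for cell-dependent inhibition is still slim, so let this check guide the year's spending.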